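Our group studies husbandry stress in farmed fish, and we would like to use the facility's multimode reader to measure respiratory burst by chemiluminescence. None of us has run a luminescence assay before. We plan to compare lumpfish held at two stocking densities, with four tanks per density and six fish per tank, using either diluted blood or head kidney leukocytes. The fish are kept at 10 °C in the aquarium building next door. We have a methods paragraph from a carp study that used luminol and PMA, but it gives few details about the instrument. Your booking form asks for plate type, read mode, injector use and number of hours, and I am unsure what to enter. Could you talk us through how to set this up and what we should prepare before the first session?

On the form, enter white opaque 96-well plates, kinetic luminescence with no filter, no injectors and four hours for a pilot. PMA acts slowly enough to add by multichannel pipette.

I would start with heparinised blood, which needs little handling. Head kidney leukocytes are better if the blood signal is weak, but require killing the fish and isolating cells.

- Bring luminol and PMA stocks in DMSO, plus phenol red-free HBSS with calcium and magnesium, adjusted to lumpfish plasma osmolality.
- Using two or three spare fish, try final blood dilutions of 1:50, 1:100 and 1:200 in 200 µL, with 0.1 mM luminol and 0.1 or 1 µg/mL PMA.
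- Run triplicates, with DMSO-only controls and cell-free blanks.
- Read a ten-minute baseline, add PMA, then read every two or three minutes for two hours at 0.5 to 1 second per well. Time to peak varies with species and conditions, so extend the run if the pilot curves have not turned downward. Compare areas under the curve.
- Make smears and count cells, since stress changes phagocyte numbers.

Temperature needs planning, because most readers cannot cool to 10 °C. Either run every plate at the same room temperature with the heater off, or keep plates in a 10 °C incubator between less frequent reads.

For the study, include both densities on every plate and standardise the time from netting to reading. Your replicates are the four tanks per density, so analyse tank means or include tank as a random effect.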